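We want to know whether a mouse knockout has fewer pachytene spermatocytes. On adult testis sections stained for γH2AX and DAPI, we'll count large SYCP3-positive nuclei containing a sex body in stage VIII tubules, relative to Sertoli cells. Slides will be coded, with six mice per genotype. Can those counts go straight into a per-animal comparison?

Observer bias is the usual objection to manual counts, but your coded slides answer it. You are also reading an antibody signal in crowded tissue, where label on one structure can be assigned to the next. At stage VIII, anti-γH2AX may bind the acrosome and make round spermatid nuclei appear damaged. The idea is unverified and not every lab sees the signal, so anyone scoring spermatids should check with an acrosome co-stain, rather than trusting sex bodies or primary omission.

To affect your answer, though, that staining would have to change which cells get counted. You require a large SYCP3-positive nucleus with a sex body. A small round spermatid won't meet that definition however brightly its acrosome stains, and spermatocytes have no acrosomal cap. Go ahead: calculate one spermatocyte-to-Sertoli ratio per mouse and compare the six values from each genotype.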